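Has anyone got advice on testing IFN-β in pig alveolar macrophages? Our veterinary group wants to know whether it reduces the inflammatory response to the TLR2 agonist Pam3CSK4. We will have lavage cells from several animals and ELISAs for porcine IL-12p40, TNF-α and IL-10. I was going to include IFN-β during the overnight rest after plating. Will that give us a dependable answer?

Test two schedules side by side, with IFN-β given 12 h before the agonist in one and together with it in the other. Overnight exposure alone only tells you about overnight exposure.

The reason for caution comes from C57BL/6 mouse bone marrow-derived macrophages infected with M. tuberculosis H37Rv. There, 2 ng/ml IFN-β at infection decreases IL-12p40 and TNF-α at 24 h, whereas an 8 or 12 h lead increases both, TNF-α less so. IL-10 is elevated in either case. That pattern isn't established for pigs, lung cells or your agonist, so treat it as something to look for.

1. Divide each animal's cells into early and simultaneous groups, each with its own vehicle control, and rest them all equally.
2. Give the early group 2 ng/ml porcine IFN-β, and its control vehicle, 12 h before stimulation.
3. Add Pam3CSK4 to all four groups at once, dosing the simultaneous pair at that point. Match all medium handling.
4. Measure the three cytokines 24 h later.
5. Express each treatment relative to its control, and repeat across animals.

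If a cytokine shifts similarly under both schedules, use one prediction for both. If the shifts differ by more than replicate variation, keep separate predictions and try leads in between, such as 4 and 8 h. If everything is flat, confirm that the interferon is active at 2 ng/ml.

Is this sure to give a dependable answer? No. It is a sensible first check, but the dose and times are borrowed from mouse cells, and agreement between two schedules says nothing certain about other doses or longer leads. A difference would show that timing matters without revealing the mechanism. It does directly test whether your conclusion depends on that overnight exposure, for only a few more wells, so put both schedules on your first plate.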